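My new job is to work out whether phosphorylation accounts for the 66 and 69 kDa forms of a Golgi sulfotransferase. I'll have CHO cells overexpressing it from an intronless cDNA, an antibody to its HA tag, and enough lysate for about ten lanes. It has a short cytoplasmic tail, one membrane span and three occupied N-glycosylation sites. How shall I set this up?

Splice variants are what everyone will suggest, but expression from a cDNA makes them unlikely.

Whatever digest I choose, I'll be inferring a small chemical change from the movement of a molecule that carries other, larger additions. For that to work, the enzyme has to reach its site and the change has to register on the gel. Other additions could spoil either step, and both failures would look as though there had been nothing to remove.

Here those additions are three glycans. With phosphatase alone I might see two unmoved bands, and with PNGase F alone two lower ones, and I'd drift toward proteolysis. A shifted control protein would only make me more confident in the mistake. I don't know that this enzyme will behave so, since the precedent is slim and its mechanism open.

Still, a glycoprotein doublet can come through both single digests and collapse in the double, so I need to try phosphatase with the glycans off. I'll lyse with protease inhibitors and no phosphatase inhibitors, denature, and add nonionic detergent to counter the SDS. Four aliquots will get mock treatment, phosphatase, PNGase F, or PNGase F and then phosphatase, with the same cofactors and incubations throughout. I'll choose a gel that resolves the smaller products and put the last two side by side. If the gap closes and the remaining band holds about the total signal, I'll call phosphorylation probable, and use spare lysate to check that phosphatase inhibitors prevent the merging.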